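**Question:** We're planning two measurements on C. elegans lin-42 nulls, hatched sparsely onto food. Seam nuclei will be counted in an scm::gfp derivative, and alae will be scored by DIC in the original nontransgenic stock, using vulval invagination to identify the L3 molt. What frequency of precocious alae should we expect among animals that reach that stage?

**Best answer:** A fluorescent marker in a phenotyping plan makes me pause, since a label can cancel the defect under study. In yeast, a tagged fragment of the prion protein Sup35 can hide a mutation's effect on aggregate size.

Likewise, scm::gfp leaves very few lin-42 nulls with early alae, making a strong mutant look almost normal. To do that, however, it must be in the worms whose cuticles you inspect. Your alae scores come from the nontransgenic stock, so no penetrance is being transferred between marked and unmarked strains.

Expect alae in essentially every animal, and complete alae in roughly two thirds. Go ahead with your DIC scoring as written.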